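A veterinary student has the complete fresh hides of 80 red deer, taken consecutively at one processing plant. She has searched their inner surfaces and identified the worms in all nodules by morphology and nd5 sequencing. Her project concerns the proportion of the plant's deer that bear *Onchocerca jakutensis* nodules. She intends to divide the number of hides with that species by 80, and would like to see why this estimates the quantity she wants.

A deer is counted as positive when it bears nodules of the species, at least one ends up on the examined material, and the examiner finds and identifies it. Call the true proportion p, the chance of reaching the material r, and the chance of recognition once there d. Among n deer, the expected count is n × p × r × d. The observed fraction therefore estimates p × r × d.

This falls far below p when skinning makes r small. That happens with *O. flexuosa*, whose nodules mostly stay in the fascia of the carcass's back muscles. A question about that species, or about which species dominates, requires both surfaces.

Her question concerns only *O. jakutensis* nodules, which adhere to the hide, so r is close to one. Careful searching keeps d high, and consecutive sampling avoids favouring visibly affected animals.

She should go ahead. With x positive hides, she reports x/80 and an ordinary 95% binomial interval, such as Wilson's, as the prevalence of detectable *O. jakutensis* nodules. She does not need the carcasses.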